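An electrophysiologist naturally assumes that a neuron firing to its usual current step is as excitable as ever. But after a day of depolarization, that cell may fail when the current rises slowly. The jolt probably extracts one spike from a depleted sodium current. Push anything abruptly enough, and a remnant may pass for the whole.

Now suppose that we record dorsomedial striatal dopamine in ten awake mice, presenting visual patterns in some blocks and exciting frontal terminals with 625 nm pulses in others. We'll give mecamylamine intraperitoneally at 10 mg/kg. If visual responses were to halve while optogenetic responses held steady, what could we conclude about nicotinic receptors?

Notice that the surviving response is the one we force. The laser is our jolt, and receptors that the drug misses may be our remnant, although that remains conjecture. We could say that the drug affects visual responses somewhere along their path. To say that cortical terminals bypass nicotinic receptors would be wrong.

A systemic dose that works on sensory dopamine isn't validated for optogenetic dopamine. And we have no gentle stimulus known to expose the dependence, so we change the delivery. Use an optofluid cannula to infuse 2 µg/µL mecamylamine at the recording site, at 0.06 µL/min for ten minutes. Compare peaks with baseline and with saline sessions in the same mice, and expect only about 40% to remain.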